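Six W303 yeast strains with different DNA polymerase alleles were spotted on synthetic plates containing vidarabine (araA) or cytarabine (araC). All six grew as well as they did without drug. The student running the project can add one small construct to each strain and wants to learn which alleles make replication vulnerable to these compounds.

Growth falls only if a nucleoside enters, gains phosphates and reaches a polymerase. On defined medium lacking thiamine, adenine, uracil and leucine, native entry is adequate, so a transporter would address the wrong step. The main block is the first phosphate. Human deoxycytidine kinase (DCK) adds it to araC but handles araA poorly, and yeast's adenosine kinase does not fill that gap. Substrate preferences therefore point to human adenosine kinase (ADK) as the second gene. Integrate ADK and DCK together, make the strains prototrophic for the omitted nutrients, and titrate both drugs on that medium from around 10–20 μM.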